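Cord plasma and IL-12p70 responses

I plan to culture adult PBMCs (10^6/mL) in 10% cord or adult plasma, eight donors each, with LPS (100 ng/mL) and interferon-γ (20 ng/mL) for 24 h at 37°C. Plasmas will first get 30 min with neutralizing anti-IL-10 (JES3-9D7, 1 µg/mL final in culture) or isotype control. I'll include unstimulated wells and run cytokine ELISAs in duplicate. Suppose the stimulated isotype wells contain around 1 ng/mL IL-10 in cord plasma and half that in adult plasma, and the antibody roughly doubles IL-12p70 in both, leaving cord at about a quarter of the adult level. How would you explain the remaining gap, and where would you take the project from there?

The first question is whether enough IL-10 escapes the antibody to explain the gap. At 1 µg/mL, IgG is about 7 nM, whereas 1 ng/mL of IL-10 dimer is about 27 pM. That is roughly a 250-fold molar excess, present before secretion begins. Even if blocking feedback raised IL-10 production severalfold, the antibody would remain in large excess. Assuming a nanomolar or better affinity, only a small fraction should remain free, although some local autocrine signalling could persist.

The pattern of responses points the same way. The doubling in both plasmas shows that the antibody works. If a twofold difference in IL-10 caused the fourfold difference in IL-12p70, removing most of it should rescue the cord cultures disproportionately and narrow the gap. Instead, the ratio is unchanged. Incomplete neutralization is therefore an unlikely explanation.

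The best reading is that IL-10 restrains IL-12p70 about equally in both conditions, while the cord-adult difference arises largely independently of it. Cord plasma either contains another inhibitor or lacks something supportive in adult plasma. Its higher IL-10 output may be a parallel effect, and these data do not show whether one factor causes both changes.

The next experiment should distinguish inhibition from deficiency. Titrate cord plasma into a constant 10% adult plasma, alongside matching additions of adult plasma. Dose-dependent suppression would indicate an inhibitor, whereas restoration of the response by adult plasma would favour a missing support. Then follow the activity through heat treatment, size fractionation and charcoal or lipid depletion, measuring both cytokines to see whether the activities separate. Those results can guide targeted tests of candidates such as prostaglandin E2, glucocorticoids or TGF-β. An IL-10 receptor blockade arm would be an inexpensive confirmation, but the project need not wait for it.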